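Spreading pooled E. coli mutants around a spot of antibiotic is meant to reveal resistant strains as colonies in the cleared zone. Two days usually suffices. With sulfonamides, though, resistant cells multiply so slowly that the zone can look empty then, and should be scored after a week.

An activity assay is meant to reveal how much enzyme has refolded. When a chaperone repeatedly recaptures the subunits, they assemble late, and the opening slope undercounts them. Both methods mistake lateness for inability when read on the ordinary schedule.

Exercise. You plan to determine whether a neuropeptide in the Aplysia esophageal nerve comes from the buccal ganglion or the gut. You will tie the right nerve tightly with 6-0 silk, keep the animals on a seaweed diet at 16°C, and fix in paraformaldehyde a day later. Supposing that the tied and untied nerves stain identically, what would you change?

Solution. The plan allows one observation, at a time suited to a fast response, so a slower one would go uncounted. The unaltered nerve matches the empty zone or the shallow opening slope, and could lead you to reject ligation unfairly. The match has a limit: waiting brings the expected colonies and enzyme activity, whereas here it brings a different signal from the pileup that axonal transport predicts.

Change both the interval and what you score. Fix 72 hours after ligation, since one day leaves staining unchanged and two give mixed results. Then compare each segment with the untied nerve for fading, which is probably due to degeneration. A dim ganglion side indicates cell bodies mostly in the periphery, even with an unchanged gut side. Three days is supported for only one peptide, so add a later group if animals allow.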